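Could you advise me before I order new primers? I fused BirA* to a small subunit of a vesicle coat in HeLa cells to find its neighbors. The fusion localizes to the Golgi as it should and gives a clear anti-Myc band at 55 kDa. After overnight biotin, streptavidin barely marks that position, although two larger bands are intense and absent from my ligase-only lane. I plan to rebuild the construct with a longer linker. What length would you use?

Most people would reclone first, because the protein carrying the ligase is usually the brightest. But signal is roughly the amount near the ligase × a proximity factor × the ability to accept biotin. If that last term is small, even the bait stays faint. Your correct localization and two specific bands suggest that the construct works, so keep it for now.

1. Run the sample across one wide well and cut the blot into strips. Probe separately with streptavidin and antibodies to the subunit and likely neighbors, then realign the strips to assign the bands.
2. Move BirA* onto one of the strongly labeled neighbors, again with a ligase-only control.
3. Look for your subunit in that sample. If it is present but barely labeled while other proteins label well, it is probably a poor biotin acceptor. If it labels well, revisit the tag position and abundance of your original fusion.

Strong, specific labeling in either direction supports proximity, although it does not prove binding.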